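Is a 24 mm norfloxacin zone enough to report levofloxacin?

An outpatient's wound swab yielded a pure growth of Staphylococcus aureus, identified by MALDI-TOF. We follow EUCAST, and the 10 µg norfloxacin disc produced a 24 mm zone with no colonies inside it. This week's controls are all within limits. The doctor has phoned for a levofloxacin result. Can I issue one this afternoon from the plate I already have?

Yes, you can report levofloxacin as "susceptible, increased exposure" (I), because the zone meets the 17 mm screening cutoff.

A passing zone deserves a second look when the species normally gives much larger ones. That happens with Staphylococcus pettenkoferi, whose zones are usually near 36 mm. In that organism, 24 mm would be a substantial reduction that could conceal resistance, and you would measure the levofloxacin minimum inhibitory concentration before answering.

Your isolate is S. aureus, for which the screen is well validated and 24 mm is an ordinary reading. With a pure culture, a clean zone and acceptable controls, there is no reason to delay this wound result for further testing.

Issue it with your standard comment explaining that I means treatment is likely to work when the higher dosing regimen is used. Do not upgrade it to S, since EUCAST places staphylococci without fluoroquinolone resistance in the I category for levofloxacin. You can call the doctor back this afternoon.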